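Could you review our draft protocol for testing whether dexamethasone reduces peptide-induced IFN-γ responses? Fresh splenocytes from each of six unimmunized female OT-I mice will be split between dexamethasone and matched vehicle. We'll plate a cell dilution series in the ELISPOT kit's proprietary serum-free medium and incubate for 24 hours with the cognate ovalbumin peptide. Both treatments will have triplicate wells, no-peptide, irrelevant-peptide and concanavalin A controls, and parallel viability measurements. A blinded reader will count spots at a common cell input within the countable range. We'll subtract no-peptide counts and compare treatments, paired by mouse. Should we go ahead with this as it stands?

Let's first ask whether we'll have a response to suppress. Unimmunized OT-I cells are mostly naive and make much less IFN-γ than effectors, so empty wells are the obvious worry. But a large share of the CD8 cells recognize this peptide, some already have a memory phenotype, and the spleen supplies presenting cells. If we assume 20,000 OT-I cells among 100,000 splenocytes, even 0.5% responding within 24 hours gives 100 spots. Our dilution series covers both a sparse response and confluent wells.

Could we miss real suppression? Spot counts measure how many cells secrete detectably, so cells making less cytokine could still be counted. That is most troublesome with strong effectors. Our largely naive cells should secrete nearer the detection threshold, where reduced output also means fewer spots. The proprietary medium could conceivably contain a glucocorticoid that suppresses the vehicle wells already. We don't know its composition, but enough steroid to mask dexamethasone would be surprising in a medium designed to support cytokine responses.

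We could also see fewer spots for the wrong reason. Dexamethasone kills lymphocytes, and serum-free culture may add stress, but our parallel viability measurements will reveal substantial death, while concanavalin A shows whether the loss extends beyond peptide stimulation. Matched vehicle covers the solvent, and the no-peptide and irrelevant-peptide wells cover background and specificity. The drug may act through presenting cells as well as T cells, but either route answers our question about the splenocyte response.

Finally, counting blind at a common input prevents reader bias or cell density from creating a treatment difference. Pairing by mouse gives us six biological replicates, with triplicates serving as technical repeats, which is reasonable for the sizeable effect we'd expect from dexamethasone.

None of these risks looks likely enough to mislead us with the controls already included, so we should go ahead with the protocol as it stands.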